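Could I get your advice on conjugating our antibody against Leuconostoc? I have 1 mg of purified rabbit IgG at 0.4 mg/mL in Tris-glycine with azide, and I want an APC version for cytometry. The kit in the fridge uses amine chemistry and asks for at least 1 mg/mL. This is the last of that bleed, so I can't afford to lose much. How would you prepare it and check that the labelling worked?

I would exchange the buffer and concentrate the antibody in one centrifugal filter, then label about 100 µg as a pilot. Tris and glycine compete with the antibody in amine chemistry, so they must go, and the azide will leave with them.

Start with about 0.5 mL (200 µg), leaving the rest untouched. Rinse a 0.5 mL, 30 or 50 kDa regenerated cellulose filter with PBS, add the antibody, and spin down to roughly 100 µL. Refill with PBS and repeat five times, never letting it run dry. Recover by reverse spin, rinse the membrane with about 20 µL, and pool. Keep the filtrates until you have confirmed recovery by A280, where 1 mg/mL IgG reads about 1.4 over a 1 cm path. Aim for 1 to 1.5 mg/mL, and add no BSA yet. Dialysis is gentler if the antibody tends to precipitate, but you would still need to concentrate it.

Check the kit's expiry and the antibody mass each vial is designed for, since that sets the APC ratio. If it is a single 1 mg reaction, buy a smaller size for the pilot. Follow its incubation and quench steps, then store the conjugate dark at 4 °C. Do not freeze it.

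Test by staining Leuconostoc with a dilution series from about 0.1 to 10 µg/mL, washing, and reading with red excitation and a filter near 660 nm. Include unstained cells and an unrelated bacterium, and choose the concentration that separates them best. Absorbance alone cannot prove coupling, because free APC absorbs too.

If staining is weak, compare the conjugate and original antibody using an anti-rabbit secondary in another colour. A good secondary signal with little APC means poor coupling, while loss of both suggests damaged binding. In that case, use the remaining antibody unlabelled with an APC anti-rabbit secondary, which is often brighter anyway.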